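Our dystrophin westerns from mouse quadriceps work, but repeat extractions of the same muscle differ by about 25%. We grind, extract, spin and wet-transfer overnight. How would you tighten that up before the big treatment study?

Extraction is my first suspect. Run one lysate in triplicate beside three separate extracts, and if the triplicates scatter equally, concentrate on transfer and detection.

1. Powder the whole muscle under liquid nitrogen and mix before aliquoting, because quadriceps varies regionally.
2. Use 20 volumes of buffer containing 4 to 10% SDS and protease inhibitors, with identical homogenising and heating.
3. Spin at room temperature, since cold precipitates SDS. Any undissolved dystrophin pellets with the debris, and normalising won't correct that. For each group, blot unspun extract, supernatant and re-extracted pellet at matched volumes. If losses vary, extract more thoroughly or skip the spin.
4. Run the BCA on diluted samples before adding reductant, then load about 25 µg in duplicate on 3 to 8% Tris-acetate gels.
5. Keep transfers cold, image digitally and normalise to total protein.
6. Put a pooled wild-type standard curve on every gel, and spread treatment groups across batches.

Around 10 to 15% variation is realistic. If yours stays higher, average two extractions per muscle.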